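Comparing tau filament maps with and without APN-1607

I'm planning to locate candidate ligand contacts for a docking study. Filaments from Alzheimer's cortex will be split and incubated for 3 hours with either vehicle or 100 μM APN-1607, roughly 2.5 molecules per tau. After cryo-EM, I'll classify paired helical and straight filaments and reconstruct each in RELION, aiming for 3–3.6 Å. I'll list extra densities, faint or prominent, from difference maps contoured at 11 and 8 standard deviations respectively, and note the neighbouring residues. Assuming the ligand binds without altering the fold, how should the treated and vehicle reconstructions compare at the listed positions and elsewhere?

A difference map records everything that differs between the samples, so the handling matters. Solvent, buffer, residual extraction detergent, incubation, grid surfaces and freezing are shared, and their effects should largely cancel. The ligand itself can adsorb to plastic, aggregate or photoisomerise in room light. These losses would lower occupancy, but at 2.5 molecules per tau, even losing half leaves more than one per tau, and a molecule lying along the filament covers several rungs. Aggregates lack helical register and average away. Dim lighting is a sufficient precaution.

Faint peaks might instead be reconstruction noise. Under Gaussian noise, the largest chance peak among roughly a million independent volume elements is about five standard deviations, well below eight or eleven. Noise would have to be underestimated by more than a third to reach the lower contour. That could happen if masked solvent deflates the standard deviation, but with aligned, equally filtered and scaled maps, and noise measured near the filament, chance peaks are unlikely. Comparable negative peaks would reveal such a problem.

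The treated reconstructions should therefore show localised extra density at the listed positions, faint as well as prominent, with little or none in the vehicle maps. Elsewhere, the backbone, side chains and native non-protein densities should superimpose, leaving a nearly flat difference map. Paired helical and straight filaments may share some sites and differ at others because their protofilaments pack differently. The neighbouring residues are reasonable docking candidates, although faint density suggests lower occupancy or order, and helical averaging may obscure the pose.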